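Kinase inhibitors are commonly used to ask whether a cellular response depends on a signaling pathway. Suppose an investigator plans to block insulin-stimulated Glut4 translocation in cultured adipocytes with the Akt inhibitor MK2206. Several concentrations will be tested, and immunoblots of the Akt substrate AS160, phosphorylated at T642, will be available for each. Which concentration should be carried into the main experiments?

Selecting the first blank lane can overestimate the dose required. In cultured mouse adipocytes at 1 nM insulin, translocation can cease while some T642 phosphorylation remains. The cause is unknown and laboratories' results differ, so compare both readouts once for the cells and insulin concentration in use.

As a starting protocol, serum-starve cells expressing HA-Glut4-GFP for 2 hours. Treat for 60 minutes with vehicle or 0.01, 0.03, 0.1, 0.3, 1 or 3 µM MK2206, then for 30 minutes with or without insulin. Stain HA on fixed, unpermeabilized cells, and determine background-corrected HA/GFP in at least 50 per condition. Quantify phospho-T642 over total AS160 from parallel dishes within the linear range. Express each basal-subtracted response relative to vehicle.

Where Akt specificity matters, verify that inhibitor-resistant Akt2-W80A restores translocation at the selected dose without affecting untreated cells. Its resistance is established up to 1 µM. Failed rescue calls for checking expression and trying less drug.

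Use blots for routine dosing only if both responses decline together. Otherwise, adopt the lowest concentration that returns translocation to basal.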